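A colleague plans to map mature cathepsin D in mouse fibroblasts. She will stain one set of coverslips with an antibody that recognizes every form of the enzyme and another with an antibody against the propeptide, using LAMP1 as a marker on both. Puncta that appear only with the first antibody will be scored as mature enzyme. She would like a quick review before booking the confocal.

The plan needs one more sample, because its scoring rule assumes that the propeptide antibody finds precursor wherever the other antibody does. A comparable pair of antisera against the phosphatase TRAP disagrees in MDA-MB-231 cells that have no cleaved TRAP detectable by blot. The total antiserum stains vesicles there that the precursor-specific one misses. Whether cathepsin D antibodies do this in fibroblasts is unsettled, so she should begin by testing her own pair.

She needs closely matched cells in which a reducing blot shows procathepsin D and no detectable processed enzyme. Treatment with a protease inhibitor does not qualify them unless the blot agrees. She should stain these beside her experimental fibroblasts with each antibody, matching the acquisition settings between samples.

If the control is bright enough to judge and the antibodies disagree only in cells that process the enzyme, she can provisionally score the extra puncta as mature. If they also disagree in the control, or no suitable cells are available, she should report puncta stained for total cathepsin D and assign no form.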